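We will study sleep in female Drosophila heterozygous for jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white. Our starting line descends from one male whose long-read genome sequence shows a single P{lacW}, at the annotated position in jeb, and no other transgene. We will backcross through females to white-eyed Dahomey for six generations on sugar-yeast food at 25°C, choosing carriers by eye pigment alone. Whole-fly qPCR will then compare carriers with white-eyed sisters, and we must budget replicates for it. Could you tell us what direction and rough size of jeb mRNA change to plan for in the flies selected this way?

We are selecting on mini-white, so we should first ask whether pigment will keep telling us about jeb. A second marked insertion could let us retain colored eyes while losing the allele, but the founder's sequence excludes that. Recombination in females will exchange the flanking chromosome without separating the marker from the insertion that contains it. Transposition would require active P transposase, which P{lacW} does not supply. We have not been told Dahomey's P-element status, but even with some activity, a marked copy moving and displacing the original in our stock is unlikely over six generations.

The element also carries a promoter and lacZ, so it could alter transcription in ways other than simple interruption. Homozygous lethality fits a strong loss of function, although it does not prove that the allele makes no RNA, and a linked lesion could contribute. With one intact copy, complete loss of transcript from the other would leave about half the normal amount. Residual transcription or modest compensation would bring us closer to normal, and we have no particular reason to predict an increase.

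Mini-white itself affects pigment and can influence behavior, which bears on interpreting sleep, but it is an unlikely cause of a substantial change in whole-fly jeb RNA. Sisters share food, temperature and maternally inherited symbionts, and most of their background will match. Whole-fly extraction dilutes a largely neural transcript, but does so in both genotypes, preserving the ratio.

For budgeting, a reduction of one third is about 0.6 cycles. If biological replicates have a standard deviation near 0.35 cycles after normalization, seven or eight per group give reasonable power.

We should plan for jeb mRNA to fall by roughly 30–50% in pigmented carriers, budgeting for a one-third reduction with eight independent pools per genotype. Selection by eye color is adequate. We can be fairly confident of the direction and less certain of the size.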